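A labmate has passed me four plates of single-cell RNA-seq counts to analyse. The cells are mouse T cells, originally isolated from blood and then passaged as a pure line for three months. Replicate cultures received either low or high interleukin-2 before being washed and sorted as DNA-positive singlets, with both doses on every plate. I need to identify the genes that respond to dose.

A DNA-positive gate shows that a drop contains a nucleus, but it does not show that the nucleated cell is alone. In freshly prepared blood, red cells and reticulocytes can survive lysis and land with leukocytes, leaving globin in a large minority of otherwise acceptable wells. For such samples, I would score globin per well and carry its tier into the model.

These T cells, however, have spent three months being passaged as a pure line. Red cells do not divide, and a T-cell culture makes no new ones, so any from the original bleed are long gone. There is nothing for a carryover covariate to explain.

I will run the ordinary analysis. That means filtering on depth, detected genes and mitochondrial fraction, then checking for plate effects. I will sum counts within each replicate culture, normalise for library size and test high against low interleukin-2, treating cultures as the replicates. My labmate will get a table of fold changes with false discovery rates.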